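Can preparing a sample erase what you came to see? Biologists split ribosomes in two by removing magnesium, but this also shakes certain proteins loose. A real component then turns up far from its subunit, as if it had never belonged.

Botanists make rice leaves transparent to see fluorescent cells inside. Some fluorescent proteins fade during the process, possibly because fixative penetrates poorly, and cells go uncounted. The chemistry differs, but both procedures lose some signals while sparing others.

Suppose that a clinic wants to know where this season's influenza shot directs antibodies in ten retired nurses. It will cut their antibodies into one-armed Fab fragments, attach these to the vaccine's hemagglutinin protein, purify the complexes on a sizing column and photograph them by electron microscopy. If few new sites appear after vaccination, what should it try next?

Again a treatment stands between sample and observation, and fragile signals are the likeliest casualties. The column is the counterpart of splitting or clearing, and the vulnerable components are antibodies first raised against long-vanished strains. A vaccine can reawaken the cells that make them, since those cells grip with many receptors at once. A single Fab probably lets go during purification, making the response look narrower than it is.

Extra Fab cannot prevent that escape. An older hemagglutinin, resembling the one that first trained the antibody, can reveal the missing site, although the evidence is still slight. The clinic should add a couple of strains from the nurses' younger years and image each separately, since they look alike. Every antigen needs blood from before and after the shot, to distinguish boosting from old immunity. A site that gains on any of them belongs on the map.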